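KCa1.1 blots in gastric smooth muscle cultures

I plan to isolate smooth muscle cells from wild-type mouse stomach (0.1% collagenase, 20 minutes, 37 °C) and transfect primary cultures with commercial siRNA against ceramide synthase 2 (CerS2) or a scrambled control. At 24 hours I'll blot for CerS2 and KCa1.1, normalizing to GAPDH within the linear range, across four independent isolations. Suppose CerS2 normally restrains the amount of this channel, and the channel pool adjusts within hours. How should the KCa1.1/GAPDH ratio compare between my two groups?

If CerS2 restrains the amount of KCa1.1, depleting it should let the channel accumulate. Since the channel pool adjusts within hours, the slower steps are loss of existing CerS2 protein and the resulting change in sphingolipids. Knockdown may be only partial at 24 hours, particularly in primary cells, but that would shrink the rise without reversing it. Losing the effect entirely would require little depletion, which the CerS2 blot would reveal.

The siRNA could also alter related ceramide synthases. Off-target silencing would have to be strong, and to hit an enzyme with an opposing effect, to cancel the response. Nothing here suggests that of a sequence designed against CerS2. Compensatory movement towards shorter-chain ceramides is more plausible, but it would be a consequence of CerS2 loss and possibly part of how the channel is regulated. It bears on the mechanism more than on the predicted direction.

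The KCa1.1/GAPDH ratio should therefore be higher with CerS2 siRNA than with scrambled control, alongside a weaker CerS2 band. The size of the rise cannot be predicted from the information given, but it should tend to follow the depth of knockdown across the four isolations.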